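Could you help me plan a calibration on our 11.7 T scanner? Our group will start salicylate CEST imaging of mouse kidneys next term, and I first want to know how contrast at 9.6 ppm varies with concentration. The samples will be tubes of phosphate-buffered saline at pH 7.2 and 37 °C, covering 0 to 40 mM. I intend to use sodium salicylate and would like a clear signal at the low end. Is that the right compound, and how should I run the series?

Yes, it is. The choice of compound needs more thought when you inject it. In healthy male mice at 11.7 T, 100 µL of 300 mM intravenous aspirin DL-lysine gives about three times the kidney contrast of equimolar sodium salicylate. Your samples, however, are tubes of buffer, where you set the salicylate concentration directly. Aspirin is silent until it is deacetylated, so using it here would only make that concentration uncertain.

1. Dissolve 320 mg of sodium salicylate in your buffer and make it up to 50 mL. This gives a 40 mM stock.
2. Dilute with the same buffer to 2.5, 5, 10 and 20 mM. Include undiluted stock and a buffer blank, and prepare replicate tubes.
3. Adjust every sample to pH 7.2 at 37 °C. Take the most care here, because pH and temperature both change proton exchange and therefore contrast.
4. Fill the tubes without bubbles, let them reach temperature in the magnet, and shim.
5. Acquire a B0 map and an unsaturated reference image, S0.
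6. Collect a Z-spectrum from −12 to +12 ppm with 3 seconds of 6 µT saturation, keeping the recovery delay constant.
7. Correct the offsets for B0. For each tube, calculate contrast as [S(−9.6 ppm) − S(+9.6 ppm)]/S0, and subtract the blank.
8. Plot contrast against concentration, fitting a line only over the range that is straight. Use the scatter among blanks to judge the lowest concentration you can detect.

The curve will describe these buffer conditions. Tissue differs in pH and relaxation, so you cannot read kidney concentrations straight from it. For this calibration, go ahead with sodium salicylate as planned.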